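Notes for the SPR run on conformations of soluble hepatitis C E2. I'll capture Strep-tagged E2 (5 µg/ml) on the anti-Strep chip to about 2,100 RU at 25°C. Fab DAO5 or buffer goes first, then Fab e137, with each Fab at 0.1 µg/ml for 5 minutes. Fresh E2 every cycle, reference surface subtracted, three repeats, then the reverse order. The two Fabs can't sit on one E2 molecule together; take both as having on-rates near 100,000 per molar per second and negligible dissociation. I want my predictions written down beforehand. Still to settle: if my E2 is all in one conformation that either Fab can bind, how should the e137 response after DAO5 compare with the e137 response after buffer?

Let's start with what a sequential blocking experiment relies on. It works when the first antibody is concentrated enough, or binds fast enough, to fill nearly every site before the second arrives. Negligible dissociation tells us that our Fabs stay bound, but we still have to check how many bind in five minutes.

A Fab is about 50 kDa, so 0.1 µg/ml is 2 nM. Multiplying by the on-rate gives 0.0002 per second, a half-time of nearly an hour. After 300 seconds, occupancy is 1 − exp(−0.06), or about 6%. We would need over 90% for a convincing block, so we are far short. When e137 arrives, 94% of the E2 is still free, and its binding scales with that free fraction.

Could our dense surface change this? With 2,100 RU of E2, Fab delivery may partly limit binding. That would lower DAO5 occupancy further and make e137 less sensitive to the lost sites, bringing the two responses even closer.

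If we take E2 as roughly Fab-sized and fully active, capacity is around 2,100 RU. We then expect roughly 120 RU of e137 after buffer and 115 RU after DAO5, or somewhat less for both with transport limitation.

So we write down that the e137 response after DAO5 will be about 94% of that after buffer, and likewise in reverse, even with a single conformation. Two separate conformations would give about 100%, so near-equal responses would not be evidence for them. To distinguish the cases, we should raise the first Fab to about 10 µg/ml, or 200 nM, which predicts over 99% occupancy in five minutes, and confirm that a repeat injection adds nothing. Then a single shared conformation should give almost no e137 binding, while a separate population would still bind it.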